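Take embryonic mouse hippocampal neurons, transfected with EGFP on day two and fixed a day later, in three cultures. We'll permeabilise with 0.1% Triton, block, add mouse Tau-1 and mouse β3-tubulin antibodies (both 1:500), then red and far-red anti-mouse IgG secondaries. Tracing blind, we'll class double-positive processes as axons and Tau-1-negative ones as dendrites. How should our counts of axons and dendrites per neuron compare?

At three days in culture, I'd expect most polarised neurons to have one long axon and several short immature dendrites. Whether the counts show that depends on what the red and far-red channels actually detect.

Each secondary recognises mouse IgG, and both primaries are mouse IgG. Applied together, both secondaries will bind both primaries, so each channel reports Tau-1 plus β3-tubulin. Since β3-tubulin is abundant in essentially every neurite, every neurite will light up in both colours. If I imagine there being no Tau-1 binding at all, I still get double-positive processes throughout. This is a full-strength signal, and neither blocking nor blind tracing removes it. Axons might look somewhat brighter, but they would do so in both channels.

I also wonder whether Tau-1 is selective enough this early. It recognises a dephosphorylated tau epitope and can stain minor neurites before polarity is established. That might misclassify some processes, but distal axonal enrichment is usually evident by day three, and plain EGFP gives little reason to expect disturbed polarity. It is a small concern beside the shared secondaries.

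As planned, then, I expect nearly every process to be scored as an axon, giving several apparent axons and almost no dendrites per neuron. That would be a staining artefact. I'd replace the tubulin antibody with a rabbit or chicken anti-β3-tubulin and use cross-adsorbed, species-specific secondaries. Subclass-specific secondaries would work only if the primaries differ in subclass, and Tau-1 and the common TUJ1 clone are both IgG2a. I'd check that each primary alone, with both secondaries, lights only its intended channel. With that corrected, I'd expect about one axon and roughly three to five minor processes per polarised neuron.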